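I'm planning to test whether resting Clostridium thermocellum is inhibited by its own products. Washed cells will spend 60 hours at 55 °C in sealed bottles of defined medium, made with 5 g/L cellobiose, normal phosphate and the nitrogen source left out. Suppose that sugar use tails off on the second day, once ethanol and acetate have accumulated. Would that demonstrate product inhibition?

An ingredient is being withdrawn for one purpose, and it may have had several. Losing an unrecognised supporting role lowers output, and the loss is easily pinned on whatever is under study. Mouse B cells briefly deprived of serum switch less to making IgE antibody, even with all their stimuli present, because serum also provides steroid hormones that support the switch.

You are treating nitrogen purely as material for growth, but ammonium may also activate the enzymes that form pyruvate. That mechanism is unproven. Still, without urea this organism slows at around 24 hours and stops with about half its cellobiose unused. Your medium would thus produce the very curve you propose to read as inhibition.

Use sulfur to stop growth, leaving urea at its normal level. Omit sodium sulfate, take cysteine down tenfold to 0.01 g/L, and deoxygenate carefully, as little reductant remains. Wait through roughly one doubling to the plateau, then compare bottles with and without added products. Compare rates within matching intervals, since they fall with time anyway, especially at 55 °C. Added ethanol also increases glucose release, so calculate rates and yields from cellobiose actually fermented: moles consumed minus half the moles of glucose released.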